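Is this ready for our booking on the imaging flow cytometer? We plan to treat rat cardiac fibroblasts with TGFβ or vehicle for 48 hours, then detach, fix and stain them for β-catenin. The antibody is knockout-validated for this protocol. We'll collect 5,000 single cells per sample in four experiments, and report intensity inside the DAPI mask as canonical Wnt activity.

Most people would ask about antibody specificity first, but your knockout validation covers that.

What concerns me is that the treatment could move your number by a route other than the one you'll name. Whenever that's possible, groups that differ along the second route get assigned a property they may lack. Habitat modellers run into this when a forest score reflects both tree cover and how well source maps agree. Species living where the maps conflict can then appear to avoid forest.

Your mask collects more signal whenever the whole cell holds more β-catenin. TGFβ samples could therefore be labelled Wnt-active through abundance alone, and counting thousands of cells would only make the error more precise.

In intestinal fibroblasts, TGFβ can increase β-catenin cell-wide, including nuclear and dephosphorylated "active" protein, with no activation of Wnt transcription. Nuclei brighten with either TGFβ or APC knockdown, but the nuclear:cytoplasmic ratio rises only with the knockdown. Other groups' findings are mixed, so find out whether your cardiac cells behave this way.

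Before running, add a cytoplasmic mask, defined as cell minus nucleus. Subtract secondary-only backgrounds, calculate the ratio of mean intensities per cell, and compare with vehicle within each experiment. Include APC knockdown and non-targeting siRNA to establish that the ratio responds in rounded cells, and save matched samples for AXIN2 expression.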